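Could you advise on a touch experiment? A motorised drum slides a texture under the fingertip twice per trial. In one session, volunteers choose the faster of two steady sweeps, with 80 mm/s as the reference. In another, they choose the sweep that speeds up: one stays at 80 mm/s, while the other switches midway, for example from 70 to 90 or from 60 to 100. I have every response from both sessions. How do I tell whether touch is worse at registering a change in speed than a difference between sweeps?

Score the 70-to-90 sweep as 10 mm/s, or 0.125 of the reference. A volunteer can get that trial right without feeling any switch, by choosing the sweep that finishes faster, and the finishing speeds differ by only 10. Scoring the whole 20 makes equally sensitive touch look about 1.4 to 2 times worse, and dividing by 70 exaggerates this further.

For each volunteer, fit accuracy against d = final speed − 80 in the switching session and Δ = test speed − 80 in the steady session. Read both at 75% correct and plot d/80 beside Δ/80. Give the whole jump only as a labelled secondary result.

Then estimate the within-person ratio d/Δ with a confidence interval. With equal, independent Gaussian noise on each speed estimate, comparing finishing speeds predicts 1, and comparing the changes within sweeps predicts 0.71. A ratio reliably above 1 suggests a real cost.

A match would not prove which cue people use, and evidence on that is thin. To isolate the switch itself, vary base speeds widely between sweeps.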